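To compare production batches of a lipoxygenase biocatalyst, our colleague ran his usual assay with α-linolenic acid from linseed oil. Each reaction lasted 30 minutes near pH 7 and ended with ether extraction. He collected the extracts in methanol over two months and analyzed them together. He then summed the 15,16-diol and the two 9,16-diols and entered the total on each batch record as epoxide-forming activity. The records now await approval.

These totals may be too low and should be recalculated before approval. They presume that the epoxide hydrolyzed as quickly as leukotriene A4 does. However, part of the 15,16-epoxytriene apparently comes through this length of incubation and ether extraction intact. Left in methanol, it is gradually captured as equal quantities of two 9-methoxy-16-hydroxy artifacts, even though nobody set out to trap it.

He should reopen the 270 nm traces and look for a matched pair eluting before the 15,16-diol on silica. GC/MS of the silylated methyl esters should distinguish adducts, at mass 410, from diols, at 468. He should list confirmed adducts as solvent-derived and add them to the hydrolysis diols. Recent samples may still contain unreacted epoxide, while double dioxygenation can inflate the 9,16-diols.

Future batches should be analyzed promptly on a consistent schedule. Any extract that must wait belongs in dry acetonitrile at −80°C under argon, with a methanol portion alongside to reveal adduct growth. He should also compare results before and after storage, because this precaution is untested and survival has been inferred for just one enzyme.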